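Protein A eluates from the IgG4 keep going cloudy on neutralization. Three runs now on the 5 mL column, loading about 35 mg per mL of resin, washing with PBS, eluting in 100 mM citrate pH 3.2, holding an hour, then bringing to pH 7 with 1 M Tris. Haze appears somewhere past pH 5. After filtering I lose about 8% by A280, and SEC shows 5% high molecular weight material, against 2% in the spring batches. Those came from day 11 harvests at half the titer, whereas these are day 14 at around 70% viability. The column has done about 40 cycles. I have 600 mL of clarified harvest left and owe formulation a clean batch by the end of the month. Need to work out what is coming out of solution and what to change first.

My best bet is host cell protein and chromatin from the later harvest, precipitating with some antibody. Change the wash first, testing on small portions.

- For impurities, add five column volumes of 0.5 M arginine at pH 7 to 8, then PBS before eluting.
- Acid-induced IgG4 aggregation comes next. Try 50 mM acetate at pH 3.6 and neutralize immediately, unless you need the viral inactivation hold.

To distinguish them, run the washed pellet on reducing SDS-PAGE. Histones and other extra bands implicate impurities, while lower SEC aggregate without the hold implicates acid.

With so little harvest, I'd adopt both changes, neutralize to pH 5.5 and filter. Polish by cation exchange or preparative SEC if aggregate stays high, and harvest above 80% viability next time.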